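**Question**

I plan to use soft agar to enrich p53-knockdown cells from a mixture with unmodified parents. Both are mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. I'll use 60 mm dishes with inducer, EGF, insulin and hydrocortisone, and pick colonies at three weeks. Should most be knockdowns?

**Best answer**

You're selecting under generous conditions, where an advantage that depends on adversity may count for nothing. Mouse work has a similar pattern: laser flashes that normally leave movement unchanged can increase it under a dopamine blocker, possibly by rousing the animals. Your knockdown may likewise need a second condition to matter, so expect weak enrichment and wasted picks.

With EGF, insulin and hydrocortisone always present, the parents can form colonies despite intact p53. Wash the cells and keep all three out of the agar and overlay for the first three days, with RAS induced, then restore them. This suppresses p53-intact colonies in separate cultures and should favour knockdowns in your mixture. Confirm that by checking p53 in a few picks from each schedule.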